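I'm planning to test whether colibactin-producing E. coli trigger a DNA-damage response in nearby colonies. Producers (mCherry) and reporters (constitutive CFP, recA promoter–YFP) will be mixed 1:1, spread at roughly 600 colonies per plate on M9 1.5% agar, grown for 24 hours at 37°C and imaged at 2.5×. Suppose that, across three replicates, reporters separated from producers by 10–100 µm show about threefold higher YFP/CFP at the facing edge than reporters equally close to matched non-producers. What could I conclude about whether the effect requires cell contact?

The first thing I'd ask is whether those gaps are really empty, since stray producers could be invisible at 2.5×. However, E. coli swarming generally needs rich medium and roughly 0.5% agar. On 1.5% M9, colonies advance as compact fronts. A few strays would also be a tiny source beside a colony of millions, and to triple the signal by touch they would have to reach many reporters, probably producing visible mCherry at that edge.

Resolution matters more for your narrowest gaps. At roughly 4–5 µm resolution, a 10 µm gap is marginal, whereas 50–100 µm is clear and spans dozens of cell lengths. Because colonies expand, those separated at 24 hours are unlikely to have touched earlier. Colibactin's instability is no obstacle either, as a small molecule crosses 100 µm in roughly ten seconds, so a lifetime of minutes would suffice.

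You could conclude that the producer-dependent DNA-damage response does not require direct cell contact over these distances, consistent with colibactin or an active derivative diffusing through the agar. Rest the claim on the wider gaps and plot YFP/CFP against distance. Contact might still strengthen the effect, but it isn't necessary.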